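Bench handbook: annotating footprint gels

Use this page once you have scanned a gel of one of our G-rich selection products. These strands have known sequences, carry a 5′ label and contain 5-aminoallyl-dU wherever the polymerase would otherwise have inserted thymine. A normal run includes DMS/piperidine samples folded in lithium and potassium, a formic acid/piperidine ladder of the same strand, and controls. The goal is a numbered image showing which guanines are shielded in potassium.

1. Write each aminoallyl-dU as X, and predict A+G+X in the ladder and G+X in the DMS lanes. This residue cleaves in both reactions, so skipping it as you would thymine adds a numbering error at every X.
2. Start numbering from an unmistakable cluster, because the smallest fragments can disappear during workup.
3. Call bands strong only in the ladder A, and use the sequence to divide shared bands into G and X. An X beside a shielded tract can otherwise pass for an exposed guanine.
4. Tally the resolved ladder bands against your prediction to catch slips. Only C and unmodified T should leave gaps.
5. Subtract background, normalise to lane totals and calculate 1 − (potassium intensity / lithium intensity) at G only, because X does not measure guanine accessibility.
6. Settle doubtful calls by comparing the pattern with a thymine-containing copy, which should lack X bands. The evidence for X cleavage is qualitative and comes from one enzymatically prepared aptamer, so judge its strength on your own gel.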